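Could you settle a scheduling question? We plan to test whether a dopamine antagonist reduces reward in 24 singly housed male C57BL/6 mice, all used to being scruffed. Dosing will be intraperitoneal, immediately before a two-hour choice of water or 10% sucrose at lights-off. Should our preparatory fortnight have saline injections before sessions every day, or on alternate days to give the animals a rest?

Your endpoint is scaled to a quantity that each animal supplies afresh during the test. When such a yardstick stretches or shrinks, the score can tell a different story from the raw response. Enzymologists meet this with drugs that trap enzymes on broken DNA: the half-maximal dose is defined against each enzyme's own maximum, so a resistant variant can look sensitive even though that maximum has collapsed.

Your yardstick is sucrose plus water. In mice like yours, an unaccustomed injection increases the water, probably through stress, while leaving sucrose nearly unchanged. Scruffing practice doesn't prevent it. Preference would fall in both groups, imitating lost reward or obscuring the antagonist's real effect.

Choose every day. The extra drinking persists with alternate-day injections and subsides with daily ones, although the evidence is limited and doesn't separate spacing from accumulated experience. First record three or four sessions without injection, then give saline before every session through to the drug day. Decide when they are ready from water intake after injection, corrected for drip, since normal drinking on a rest day proves nothing. If water remains above its uninjected range, extend the saline series before giving the antagonist.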